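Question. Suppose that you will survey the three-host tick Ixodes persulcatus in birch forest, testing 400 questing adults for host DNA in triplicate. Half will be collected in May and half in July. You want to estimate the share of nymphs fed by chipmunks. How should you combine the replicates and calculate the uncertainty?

Model answer. The estimate ties a persistent marker to one episode, although such markers can accumulate from several. Natural killer cells, for instance, carry protein picked up from T cells and are misclassified because of that past contact. Here, chipmunks that fed larvae could be credited with nymphs, a bias that neither replicates nor confidence intervals capture.

In Ixodes ricinus, larval host DNA can survive two molts and appear alone. Evidence across laboratories is mixed, so suspect it here, and check adults reared on two different bloods. Count each host once per tick across replicates, allowing that two hosts may be two meals. Divide chipmunk detections by all host detections, and attach the interval to that share of "larval or nymphal meals". A nymphal estimate needs nymphs collected from animals.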